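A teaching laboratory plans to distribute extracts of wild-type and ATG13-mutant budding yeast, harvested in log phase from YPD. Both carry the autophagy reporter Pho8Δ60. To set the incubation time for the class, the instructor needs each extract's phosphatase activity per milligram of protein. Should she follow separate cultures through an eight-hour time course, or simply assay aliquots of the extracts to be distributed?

A single measurement of accumulated product can understate how quickly it forms whenever it is also being lost. In multiplying yeast, growth probably dilutes activated Pho8Δ60 enough to make a mutant with constitutive autophagy resemble wild type.

That may well happen in these cultures, but it misleads only someone who converts activity into a claim about autophagy. The instructor needs to know how much working enzyme is in each tube. Any dilution before harvest is already part of that quantity.

She should assay the aliquots. After storing them just as the class material will be stored, she can measure protein, run the usual reaction with blanks, and choose an incubation time that keeps both extracts within the linear range.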